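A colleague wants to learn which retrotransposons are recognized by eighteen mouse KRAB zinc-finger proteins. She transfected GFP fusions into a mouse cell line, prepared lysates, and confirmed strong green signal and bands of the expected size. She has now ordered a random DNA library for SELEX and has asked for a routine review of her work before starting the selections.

Remake the proteins in a coupled wheat germ transcription-translation reaction before selecting. For human zinc-finger arrays, this gives motifs about half the time, roughly triple the rate with human cell lysate, so a native host is no assurance. Her signal and bands show only that protein was made, and preparations that never yield a motif usually look just as good. Carrying the advantage over to mouse is an extrapolation. She can test it by running matched constructs, including known binders, together and counting reproducible motifs. The lysates can serve as backups.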